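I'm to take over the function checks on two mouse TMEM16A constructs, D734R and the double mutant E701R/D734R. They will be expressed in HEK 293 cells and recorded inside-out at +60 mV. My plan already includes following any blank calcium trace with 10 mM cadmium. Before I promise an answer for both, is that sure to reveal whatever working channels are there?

I can't promise it for both. D734R ignores 10 mM calcium and opens robustly in millimolar cadmium, so I can rely on the test there. Cadmium's tolerance is established only for single substitutions, however, and the double mutant could stay shut despite being present. It is still my best first move. I'll put 10 mM CdCl₂, free of chelators, on the cytoplasmic face at +60 mV, confirming first that it opens wildtype. I'll call the double mutant functional if it responds reversibly, and record it as unresolved if it doesn't.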